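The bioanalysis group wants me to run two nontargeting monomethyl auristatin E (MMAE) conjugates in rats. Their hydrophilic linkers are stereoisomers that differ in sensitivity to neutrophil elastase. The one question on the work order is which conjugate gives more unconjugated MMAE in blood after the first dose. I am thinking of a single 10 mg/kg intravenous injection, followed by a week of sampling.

I would need four weekly doses if I were judging marrow toxicity over a treatment course, because similar reticulocyte counts after one can conceal much greater depletion later with the sensitive linker. This order concerns only free drug after the first injection, and later injections cannot change that answer.

I will match drug loading, collect plasma from shortly after dosing through the week, and compare areas under the unconjugated MMAE curves, checking that antibody exposure is similar. I expect more with the sensitive linker. One dose is enough, so I will proceed.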